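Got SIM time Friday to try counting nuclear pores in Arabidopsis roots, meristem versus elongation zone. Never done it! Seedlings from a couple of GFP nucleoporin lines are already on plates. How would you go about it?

I'd image live five-day-old seedlings, sticking to epidermal nuclei nearest the coverslip because SIM deteriorates with depth. Check both lines beforehand and pick the brighter one with normal roots.

Mount in half-strength MS under a No. 1.5H coverslip with a thin spacer, using a silicone or water objective if available. Take short stacks of the near nuclear surface at about 125 nm steps. Beware the root cap overlying the meristem. If growth blurs things, fix in 4% formaldehyde for 30 minutes.

Count spots per square micrometer with Fiji's TrackMate, and take widefield stacks for nuclear size, since elongating cells endoreduplicate. Aim for five nuclei per zone in each of five roots. Crowded pores will merge, so treat counts as relative, and try expansion or electron microscopy if they won't separate.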